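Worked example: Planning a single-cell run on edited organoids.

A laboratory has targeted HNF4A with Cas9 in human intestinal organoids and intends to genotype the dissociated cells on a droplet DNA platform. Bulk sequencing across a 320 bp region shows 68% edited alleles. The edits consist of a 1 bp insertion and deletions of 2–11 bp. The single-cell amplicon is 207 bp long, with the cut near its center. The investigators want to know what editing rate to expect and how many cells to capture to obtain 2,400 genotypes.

Single-cell genotypes are produced by amplifying each cell's DNA in a droplet, attaching a cell barcode, and calling the alleles that pass depth and allele-fraction filters. An allele that yields few reads can therefore be overlooked. Limited evidence suggests that this happens to deletions longer than about 40 bp, particularly when the remaining product falls below roughly 170 bp, even though the primer sites are intact. Where such deletions are common, one plans on the bulk small-indel frequency alone until the amplicon is validated.

In these organoids, the largest deletion is 11 bp. The shortest product is thus 196 bp, which lies within the normal range for panel amplicons. All the observed edits are small indels, so no discount applies, and the laboratory should expect about 68% edited alleles.

The cell number follows in the ordinary way, by dividing the genotypes required by the genotyping rate. Assuming a rate of 80%, the laboratory needs 2,400 / 0.80 = 3,000 captured cells. A routine pilot will supply the actual rate and check agreement with bulk sequencing.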